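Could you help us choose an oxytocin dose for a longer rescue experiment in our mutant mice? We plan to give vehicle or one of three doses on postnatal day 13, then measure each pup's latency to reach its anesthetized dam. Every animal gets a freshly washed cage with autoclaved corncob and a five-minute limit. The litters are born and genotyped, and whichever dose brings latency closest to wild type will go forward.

Change the test bedding before you dose anything. Most pups may freeze on autoclaved corncob alone, and having the dam there does not reliably prevent it. All doses could then look useless, or the winner could simply be the one that best reduces fear.

1. Save at least 30 cc of soiled home bedding per pup, keeping litters separate and collecting at the same interval after cage changes.
2. Cover the floor evenly with 30 cc of it combined with 100 cc of clean corncob. After each pup, discard it, wash and dry the cage, and lay another portion from the appropriate litter.
3. Verify that most untreated wild-type pups reach the dam, as this recipe has had little validation. Adjust the bedding if they freeze, or add time if they are merely slow. Then lock the conditions.
4. Distribute doses within litters, and keep dams and waiting pups warm.
5. Compare latencies with a survival model that accounts for litter and censors nonarrivals. Examine immobility alongside latency before choosing, since a dose may also affect fear or movement.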